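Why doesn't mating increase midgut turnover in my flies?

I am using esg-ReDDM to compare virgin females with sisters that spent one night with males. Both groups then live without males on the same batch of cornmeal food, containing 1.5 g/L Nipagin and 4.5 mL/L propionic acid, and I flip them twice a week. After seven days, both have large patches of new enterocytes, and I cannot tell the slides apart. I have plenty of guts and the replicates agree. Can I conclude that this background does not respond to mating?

Best answer: Look at the food in your virgin vials first. Virgins can develop a microbial slime on their food even with your preservatives, probably because they have no larvae churning the surface. Microbial stress drives intestinal stem cells to divide, so your controls may have risen to meet the mated group. Replicates would still agree if most virgin vials were affected.

Those large patches are a warning. Full renewal normally takes about four weeks, and an unstressed virgin should have few new enterocytes after one.

Here is how to find out.

1. Keep some virgins at your usual density, temperature and flipping schedule. Tilt the vials under a lamp each day and look for a glossy, sticky or mucous layer.
2. If you see one, raise Nipagin from 1.5 to about 3 g/L for both groups, with equal solvent. Confirm that the food stays clean and that survival and egg laying are normal.
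3. Flip both groups every one or two days, and sooner if film returns.
4. Score every surface when you flip. Commit in advance to dropping slimy vials, and report how many each group loses.
5. Repeat the tracing under both your old and new conditions, adding phospho-histone H3 counts at fixed times after mating. Calculate the mated/virgin ratio with vials as replicates, and plot the absolute values too.

If the virgins drop and a gap opens, husbandry probably hid the response. If both groups are low on clean food, check that mating occurred, reconsider your timing and include a strain known to respond. Claim no appreciable effect only when the baseline is clean and the confidence interval rules out a meaningful change.

The doubled dose comes from bench experience and has no controlled dose comparison behind it. Nipagin can also alter the microbiota, so skip the increase if your vials stay clean and virgin renewal proves low.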